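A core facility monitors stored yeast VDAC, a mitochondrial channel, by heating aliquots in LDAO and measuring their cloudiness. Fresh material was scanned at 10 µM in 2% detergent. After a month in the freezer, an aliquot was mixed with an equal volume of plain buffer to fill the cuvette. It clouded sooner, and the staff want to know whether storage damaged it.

Clouding temperature responds separately to protein and detergent concentration, so dilution can move it without changing their ratio.

Let h be the midpoint drop per doubling of protein alone, and g the gain per doubling of detergent alone. If the effects are roughly additive, doubling both gives g − h, and halving both gives h − g. Thus,

observed change ≈ storage effect + h − g.

Detergent's benefit can apparently exceed protein's harm even when most micelles are empty. In that case g exceeds h, and undamaged material clouds sooner after dilution.

Using fresh material, measure h across a fivefold protein range at unchanged detergent. Measure g − h across an eightfold range of both, including the two conditions already used. The first series alone could wrongly suggest that dilution must help, while the second runs the other way. Confirm folding, keep one ramp, and fit blank-subtracted sigmoids. These measurements are necessary because the pattern is known from only one barrel protein.

Finally, compare fresh and stored samples, both at 5 µM in 1% LDAO. The concentration terms then disappear.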